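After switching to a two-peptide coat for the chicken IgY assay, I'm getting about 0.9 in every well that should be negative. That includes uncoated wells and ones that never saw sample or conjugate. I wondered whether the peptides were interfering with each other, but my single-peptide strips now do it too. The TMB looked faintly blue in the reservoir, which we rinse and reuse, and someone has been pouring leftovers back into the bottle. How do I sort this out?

Your TMB is almost certainly contaminated, probably with HRP conjugate from the reused reservoir or the returned leftovers. It should be colourless, and peptide interference can't explain signal in wells that never saw conjugate. Discard the bottle and use fresh TMB with a new disposable reservoir.

Before running samples, put 100 µL of old and fresh TMB into separate clean wells, alongside fresh TMB that has sat briefly in the old reservoir. Leave them for 15 minutes in the dark, stop and read. Fresh substrate should read below about 0.1 at 450 nm, and colour in either of the others shows where the contamination is.

If fresh TMB reads high alone, try new stop solution and tips, and check the reader wavelength. If it stays clear here but turns blue in washed wells without conjugate, clean the washer and remake the wash buffer.

From now on, pour only what you need into a clean tube, protect it from light and discard the leftovers. Keep it away from bleach and metal, which can also turn it blue.

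Then run one two-peptide strip with blanks, negatives and a positive. Once that looks right, repeat the affected plates, since subtracting a background of 0.9 won't give trustworthy results.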